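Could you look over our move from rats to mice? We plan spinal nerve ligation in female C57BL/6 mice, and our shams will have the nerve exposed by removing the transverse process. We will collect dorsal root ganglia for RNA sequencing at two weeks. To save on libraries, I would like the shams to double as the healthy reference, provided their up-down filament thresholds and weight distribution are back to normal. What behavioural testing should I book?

The force that first triggers withdrawal and the intensity of the reaction to stronger forces can recover separately. Rats can have normal thresholds and stance two weeks after this sham operation yet remain hyperalgesic on that side. Findings differ between labs and may not transfer to female mice, so test it in yours.

Book preoperative and day-14 sessions, including age-matched naive mice. Pilot a filament range extending well past withdrawal, noting passive lifting, since rat forces will not suit mice. Apply each filament five times per hind paw, at least five seconds apart. Grade responses as none (0), contraction (1), withdrawal (2), moving away (3), or licking or biting (4).

Plot mean grade against force. Measure the area above a grade of 1.2, always between that paw's preoperative 1.2 crossing and your top filament. Compare the before-to-after change in shams with that in naives. Accept recovery only if the confidence interval for the difference excludes a meaningful excess, based on naive repeatability. Collect naive ganglia whatever you find.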